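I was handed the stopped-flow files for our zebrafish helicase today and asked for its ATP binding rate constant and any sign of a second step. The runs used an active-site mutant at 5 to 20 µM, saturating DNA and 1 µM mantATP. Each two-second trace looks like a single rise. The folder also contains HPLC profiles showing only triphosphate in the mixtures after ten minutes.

Calling a single rise a single step can be wrong when cleavage yields loosely bound diphosphate, whose departure dims the signal and cancels a conformational rise. That requires product to form during the trace. My nucleotide is still intact after ten minutes, so this cannot be happening within two seconds, and I have no reason to screen diphosphates.

I'll keep mantATP, fit single exponentials, inspect the residuals and take kon from the slope of kobs against enzyme concentration. If the fits hold and the plot is linear, I'll report that this label detects one binding step.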